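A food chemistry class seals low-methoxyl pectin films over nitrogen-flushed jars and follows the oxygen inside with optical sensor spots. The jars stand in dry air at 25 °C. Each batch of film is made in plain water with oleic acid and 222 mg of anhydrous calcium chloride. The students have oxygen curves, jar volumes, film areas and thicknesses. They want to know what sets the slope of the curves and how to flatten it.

Oxygen initially enters at a rate equal to permeance × area × oxygen pressure difference. For identical, well-sealed jars, the slope therefore follows permeance, which depends partly on how tightly calcium bridges the chains.

Bridges require ionized carboxyl groups. Acid equilibrium makes the ratio of ionized to protonated groups 10^(pH − pKa), so the ionized fraction is 1/(1 + 10^(pKa − pH)). Calcium chloride lowers the casting pH to around pectin's pKa of 3.5, where that fraction is one half. Weakly basic acetate or propionate raises the pH to 4.4–4.8, giving roughly nine tenths or more. The same calcium should then form a tighter network.

To hold calcium constant, divide 222 mg by 111 mg/mmol, which gives 2.0 mmol. Replace the chloride with 372 mg of anhydrous calcium propionate or 352 mg of calcium acetate monohydrate.

This mechanism is probable but unproven, and laboratories differ on the benefit. Run replicate jars with each salt and compare initial slope multiplied by film thickness. A smaller product means a better barrier material.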